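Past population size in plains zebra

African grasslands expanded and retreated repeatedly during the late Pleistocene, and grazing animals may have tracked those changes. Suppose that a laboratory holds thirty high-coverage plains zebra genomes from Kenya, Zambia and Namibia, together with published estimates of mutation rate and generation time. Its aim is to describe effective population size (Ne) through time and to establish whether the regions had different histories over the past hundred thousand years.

A single diploid genome contains few segments whose two copies share a recent ancestor, so PSMC has little information about its youngest intervals. Merging these forces one size onto a changing history, while separating them spreads scarce events more thinly. This plausibly explains why splitting the first interval abolishes a false peak in some genomes and generates one in others, even within a species. No single setting can be assumed to suit all thirty zebras.

**Fit three patterns.** With other parameters constant, run every animal using `-p "4+25*2+4+6"`, `-p "2+2+25*2+4+6"` and `-p "1+1+1+1+25*2+4+6"`. The first is indispensable, as only an unsplit fit can expose an error common to both split fits.

**Compare within animals.** Plot the three on shared axes. A solitary elevated recent interval that is absent from at least one is probably an artifact.

**Choose individually.** For recent intervals, calculate Ne(i) / max[Ne(i−1), Ne(i+1)], and adopt the pattern with the smallest maximum for that zebra. No cutoff has been validated. The unsplit fit serves when all are free of spikes. Neither broad elevations nor expectations about grassland history should influence the decision.

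**Verify.** Ancient portions should coincide across patterns, and adopted curves should be alike within a region. Bootstrap each genome using its adopted pattern. Leave a period undecided if an isolated spike occurs in all three fits. Reserve explanations involving expansion, structure or admixture for wider features that withstand the comparison.

**Document.** Display the adopted curves, state the criterion, list each animal's pattern, and supply the other fits as supplementary figures. Recent contrasts between animals must also hold with the pattern held equal.

Rescaling cannot eliminate a spike, although it affects dating: doubling the mutation rate halves every date. How often splitting creates peaks is unknown, and the smoothest fit is not necessarily right. Check younger periods with a multi-genome method such as SMC++, and regard about the last thousand generations as beyond PSMC's reach.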